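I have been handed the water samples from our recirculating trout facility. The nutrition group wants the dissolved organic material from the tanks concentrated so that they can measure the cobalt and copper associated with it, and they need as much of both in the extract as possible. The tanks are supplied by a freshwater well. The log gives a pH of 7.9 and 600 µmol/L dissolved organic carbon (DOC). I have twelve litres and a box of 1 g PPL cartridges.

What stands out is that this is fresh water near pH 8. Most of its organic ligands will be charged, so loading it unchanged would send them to waste with their metals. My instinct is to protect the complexes from acid, but an intact complex is no use to me in the waste bottle.

At pH 2, protonation should give me about four times the carbon. Metal yield scales as that gain times the fold change in metal per carbon. Cobalt per carbon hardly moves, so I expect around four times the cobalt. Copper per carbon roughly halves, which still leaves twice the copper.

1. I will filter the water and keep aliquots for DOC and total dissolved metals.
2. I will add trace-metal-grade HCl until the filtrate measures pH 2.
3. I will condition each cartridge with methanol followed by 0.01 M HCl.
4. I will load one litre slowly. Its 0.6 mmol carbon is below the limit of about 1 mmol per gram.
5. I will rinse with two cartridge volumes of 0.01 M HCl and dry under nitrogen.
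6. I will elute with 6 mL methanol and weigh the eluate to find its volume.
7. I will dry an aliquot completely, take it up in 1 M nitric acid with rhodium as internal standard, and sonicate for 10–15 minutes before ICP-MS.

My expectations come from river water, and fish tanks may differ. I will therefore begin with triplicates and blanks at each pH, comparing blank-corrected yields and metal/carbon ratios.

Recovery will be extracted metal divided by total dissolved metal loaded, and a tenth or less would not surprise me. If the totals involve chelating resin, I must UV-digest first or cobalt could read several times too low. I will report metal extractable by PPL at pH 2, noting that acid may redistribute metals among ligands.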